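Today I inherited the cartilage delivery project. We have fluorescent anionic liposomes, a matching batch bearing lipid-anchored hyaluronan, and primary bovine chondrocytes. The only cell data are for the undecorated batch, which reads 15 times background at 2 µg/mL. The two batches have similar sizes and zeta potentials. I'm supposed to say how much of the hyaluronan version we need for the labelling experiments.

My first instinct is to keep the dose, since the charges match. But undecorated liposomes bind on their own, and a coat could move that either way.

Poly(L-glutamate) is my warning. Dense end-grafting lowers association about tenfold, while adsorption over a polycation raises it about as much. That is only established in one ovarian cancer line, though. Anchored hyaluronan can increase uptake in liver cancer cells with abundant CD44. Chondrocytes have CD44 too, but I can't assume the benefit transfers. I won't budget extra lipid until I have my own ratio.

I'll confirm chain length and loading, then run untreated cells, undecorated liposomes at 2 µg/mL, and hyaluronan liposomes at 2, 6, 20 and 40 µg/mL. After subtracting autofluorescence and correcting for brightness, I'll divide coated signal per dose by undecorated signal per dose, using linear points only. That gives r, covering binding plus uptake.

My matching dose should be near 2/r µg/mL at equal brightness. I'll verify it, along with viability and wash background. If the response tops out too low, I'll try undecorated or layered particles.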